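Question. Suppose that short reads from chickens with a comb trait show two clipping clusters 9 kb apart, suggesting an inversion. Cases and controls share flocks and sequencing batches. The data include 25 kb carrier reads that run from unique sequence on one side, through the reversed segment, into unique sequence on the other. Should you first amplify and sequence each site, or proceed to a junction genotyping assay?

Model answer. A batch artefact is an unlikely explanation, since both groups were sequenced together. More relevant is that clipping is being used to assign a position. Reads from DNA that a reference lacks can settle on a similar repeat and be clipped there, making an intact site appear broken in carriers alone. This can mislead when reads are too short to connect the variant with its real surroundings.

Here, single molecules cross both junctions and are anchored in unique flanks, so the location is already established. Amplifying each site would repeat that evidence. Proceed to the assay, with primers across the inversion junctions and a reference-allele reaction to distinguish heterozygotes.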